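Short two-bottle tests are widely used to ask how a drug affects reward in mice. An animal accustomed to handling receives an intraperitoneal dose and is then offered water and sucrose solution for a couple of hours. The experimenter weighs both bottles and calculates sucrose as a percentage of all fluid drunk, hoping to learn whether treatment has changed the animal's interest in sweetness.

Most people prepare by practicing restraint and waiting for sucrose intake to level off. Neither shows that a mouse is used to being injected. An unfamiliar injection, saline included, can increase water drinking enough to remove ten to twenty points of preference while sucrose drinking holds steady.

Instead, budget about two weeks. Measure both fluids over three or four uninjected sessions, correcting for drip from an empty cage. Then inject vehicle directly before testing every day until the drug is given. The extra drinking tends to fade under daily injections but can survive an alternate-day routine.

Let the water bottle determine when to proceed. One unvalidated guide is three injected days in a row with water and preference in their earlier ranges. Use the closing vehicle sessions as baseline, retain a vehicle group, and read both volumes before claiming reduced reward. If all groups drink more water, habituate further and retest.

Support is narrow, covering male C57BL/6 mice given 10% sucrose for two hours. For females, weaker solutions or longer tests, first measure what vehicle alone does.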